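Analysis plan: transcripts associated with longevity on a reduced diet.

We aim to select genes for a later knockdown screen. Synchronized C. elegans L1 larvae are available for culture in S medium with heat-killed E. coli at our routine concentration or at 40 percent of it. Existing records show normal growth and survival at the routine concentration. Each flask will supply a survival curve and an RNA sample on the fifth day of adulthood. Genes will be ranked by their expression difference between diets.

All larvae will receive the routine ration, and will be washed and allocated to diets only as young adults. Heated food can barely cover larval needs, so even halving it may cause dauer arrest. Our ranking would then reflect developmental stage instead of adult diet. Because this threshold is poorly established, an earlier start will be allowed if a weeklong pilot with the same batch shows nearly all larvae maturing at 40 percent. We will verify adulthood in every flask before collecting survival data or RNA.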